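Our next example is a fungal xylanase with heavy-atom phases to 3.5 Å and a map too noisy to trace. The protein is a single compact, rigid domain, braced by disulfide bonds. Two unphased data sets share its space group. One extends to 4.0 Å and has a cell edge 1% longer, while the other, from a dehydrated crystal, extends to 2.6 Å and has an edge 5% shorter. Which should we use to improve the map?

Take the 2.6 Å set. A shrunken cell is a risk when a protein has domains that can shift, because one operator then cannot superimpose the whole molecule, and you would begin with the closer cell. But this enzyme is one rigid unit. Dehydration may move it, yet the density within the mask should still match. The larger cell difference therefore helps us, by sampling the molecular transform at different points. Find and refine the operator, check the density correlation, average across the crystals, and extend the phases gradually.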